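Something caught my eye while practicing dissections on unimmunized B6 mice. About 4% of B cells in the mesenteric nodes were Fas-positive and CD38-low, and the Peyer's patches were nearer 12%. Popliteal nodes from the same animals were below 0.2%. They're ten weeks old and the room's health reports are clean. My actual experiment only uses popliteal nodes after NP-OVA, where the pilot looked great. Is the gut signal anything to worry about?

No, that's normal. Mesenteric nodes and Peyer's patches maintain germinal centers in response to commensal bacteria and food antigens, and 4% and 12% are ordinary values for healthy B6 mice. Your popliteal baseline below 0.2% is the one that matters, and it leaves plenty of room to see an NP-OVA response, so carry on as planned.

The gut signal is useful, too. Peyer's patches give you a free positive control for the GC stain and help place the Fas/CD38 gate. Take two or three at harvest, keep them cold and stain promptly with a viability dye, since GC cells die quickly.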